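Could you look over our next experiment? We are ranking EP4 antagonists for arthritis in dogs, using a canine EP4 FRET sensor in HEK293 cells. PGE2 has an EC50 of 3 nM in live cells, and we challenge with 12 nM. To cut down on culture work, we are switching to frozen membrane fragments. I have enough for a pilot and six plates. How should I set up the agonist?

The usual approach is to keep the cellular challenge dose, since the sensor has no amplification to lose. However, prostanoid receptors often lose affinity itself when cells are disrupted, even in identical buffer. Budget for an EC50 10 to 30 times higher, or 30 to 90 nM. Your 12 nM challenge would then give roughly 10 to 30% of maximum instead of 80%.

1. In the pilot, apply 30 nM PGE2, then a saturating dose to the same sample. Divide the first response by the second to get f. With a Hill slope of one, EC50 = 30 nM × (1 − f)/f.
2. Run eight half-log concentrations from about 1 nM to 3 µM, recentring if the pilot calls for it.
3. Verify the plateau, then challenge at four times the measured membrane EC50.
4. Compare Schild plots for one antagonist in cells and fragments, because antagonist affinity can fall too. Label every value with its preparation.

Results from different labs are mixed, and canine EP4 is an extrapolation, so include live cells to establish your own shift.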